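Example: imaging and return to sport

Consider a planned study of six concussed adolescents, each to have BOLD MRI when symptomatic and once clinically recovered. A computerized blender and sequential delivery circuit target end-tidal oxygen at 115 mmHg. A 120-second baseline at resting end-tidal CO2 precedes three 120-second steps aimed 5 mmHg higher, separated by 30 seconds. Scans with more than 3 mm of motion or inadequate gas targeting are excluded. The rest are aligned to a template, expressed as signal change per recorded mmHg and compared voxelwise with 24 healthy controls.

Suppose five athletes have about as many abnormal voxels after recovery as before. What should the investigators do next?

The first consideration is whether the two visits delivered comparable stimuli. A different CO2 step or resting baseline could alter the response without any vascular change. Here, however, end-tidal gases are controlled, poorly targeted scans are excluded, and signal is divided by the recorded CO2 change. Baseline shifts of a few mmHg should have modest effects on this roughly linear part of the response curve. To conceal real recovery, they would have to offset it in five separate athletes, which is unlikely and easily checked in the gas records.

The second consideration is what an abnormal count means. Healthy people also have some outlying voxels, so stable counts indicate persistent abnormality only if they exceed that background. Scoring each control against the other 23 provides the comparison. Even clearly elevated counts could predate the injury, since no preinjury scans exist.

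Provided the counts exceed the healthy range, the reasonable reading is that altered cerebrovascular reactivity outlasts symptoms in these athletes. The investigators should report this as preliminary, check whether the same regions remain affected in the same direction, and proceed to a larger longitudinal study with later scans, rescanned matched athletes and, ideally, preseason baselines. That study should test whether persistent abnormalities predict relapse or reinjury. Meanwhile, return to sport should continue to follow clinical assessment and graded exertion, because these maps have not been shown to measure risk.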